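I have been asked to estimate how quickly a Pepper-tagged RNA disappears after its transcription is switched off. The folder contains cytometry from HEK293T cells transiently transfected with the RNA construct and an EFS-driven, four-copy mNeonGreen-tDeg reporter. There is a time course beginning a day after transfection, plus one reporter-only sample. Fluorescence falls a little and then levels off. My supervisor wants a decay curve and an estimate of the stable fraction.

I cannot call that plateau stable RNA until I know what the reporter does alone. If the reporter-only sample is far above untransfected cells, much of the plateau may be free protein. EFS makes this likely, because in such transfections it appears to drive synthesis beyond what degradation can handle. With only about twofold activation, around half the starting signal would have nothing to do with Pepper. Subtracting one control will not be reliable when transient expression changes over time.

So I need a better baseline before fitting anything.

I will rebuild with UbC first, expecting activation on the order of tenfold, and also with miniCMV, which is dark but supplies less protein and gives around sixfold. Those expectations have little evidence behind them and apply at about 24 hours, so I must check my later times myself.

At each time, I will measure both constructs with and without the aptamer, keeping its expression alike between them. My score is the mean fluorescence of aptamer-containing cells divided by that of aptamer-free cells. I will record any autofluorescence subtraction, as it pushes the score upward. I want the best score that also offers a nearly dark control and enough signal to follow downward.

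I also need the same promoter driving untagged protein. Adding tDeg should take away roughly 90% of that fluorescence, and MG132 should return part of it. If a correct construct keeps glowing, I will compare reporter mRNA by qRT-PCR and go weaker.

Should brightness become the problem, I will try the twelve-unit split-GFP design. Should the RNA prove nuclear, I will add an N-terminal nuclear localization signal.

Only then will I repeat the shutoff. Fluorescence also depends on protein turnover, so I will measure the tagged RNA directly before reporting a decay rate or a stable fraction.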